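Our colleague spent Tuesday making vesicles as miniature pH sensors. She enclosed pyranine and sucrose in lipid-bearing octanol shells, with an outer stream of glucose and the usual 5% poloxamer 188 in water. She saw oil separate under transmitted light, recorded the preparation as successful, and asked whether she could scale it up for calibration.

**Review:** Scaling up is premature, because oil also separates when vesicles break. With no glycerol present, 5% poloxamer can break them at that very moment. Outcomes inexplicably range across labs from reliable to nearly all lost, so she should first check a membrane-stained sample for trapped pyranine.

If breakage is evident, she should try an outer stream with 0.1% w/v poloxamer. For any subsequent stalling without salt, she can use extra lipid, more negative charge, confined flow around 1 mm/s, or a 2,000 × g spin lasting one minute. That advice rests on one setup and needs verifying here.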